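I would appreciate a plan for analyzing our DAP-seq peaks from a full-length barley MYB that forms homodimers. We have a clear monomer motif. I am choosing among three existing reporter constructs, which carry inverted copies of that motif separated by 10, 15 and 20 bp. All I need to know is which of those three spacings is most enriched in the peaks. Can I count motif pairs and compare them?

Yes, go ahead and count pairs. That approach becomes unreliable when half-sites overlap or lie about 0–1 bp apart, because one subunit may then prefer bases unlike the monomer motif. Your shortest gap is 10 bp, so all three candidates have well-separated halves, and you have no need to learn new motifs.

Take equal-width windows around the peak summits and locate monomer matches on both strands. Count inverted pairs at 10, 15 and 20 bp, measuring the gap between the same motif edges that you used for the constructs. Build a background that preserves monomer abundance, for example by repeatedly moving each window's matches to random positions and strands within it. This matters because peaks rich in single sites contain many chance pairs.

For each gap, divide the observed count by the mean background count. Resample the peaks to see whether the ranking is stable, and choose the construct with the highest enrichment. A gel shift beside a single-site probe will check that a dimer binds it. Describe the result as the best of these three spacings.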